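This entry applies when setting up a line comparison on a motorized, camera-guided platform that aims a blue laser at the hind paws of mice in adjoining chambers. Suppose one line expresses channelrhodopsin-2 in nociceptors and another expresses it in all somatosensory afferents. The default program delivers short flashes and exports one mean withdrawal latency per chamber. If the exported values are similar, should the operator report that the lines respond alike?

The usual approach is to accept the default flashes and compare the exported means, but this tests only abrupt stimulation and discards each animal's trial-to-trial spread. Accurate aiming fixes neither problem. Under slow ramps, the nociceptor line NaV1.8-ChR2 withdraws early and consistently, whereas the all-afferent line Advillin-ChR2 withdraws much later on some trials, even though they differ only modestly under pulses. With other driver lines, regard the ramp response as unknown until you have measured it.

The waveforms deliver different neural inputs. Abrupt stimuli synchronize spikes more than gradual ones, and channelrhodopsin-2 desensitizes in sustained light. The essential changes are to add a ramp program and retain individual trials.

1. Set the software to export every latency with its mouse identity, waveform and intensity.

2. Choose peak laser intensity and trial spacing in a short pilot. Acclimate the mice, and allow the platform to fire only when the target paw is stationary.

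3. Keep a pulse block. Find the 50% withdrawal threshold using five 100 ms pulses at each of five intensities, then deliver three pulses at each step above threshold.

4. Add seven 15 s ramps per mouse. Have the camera system time the withdrawal and switch off the laser when it occurs.

5. Plot cumulative latency distributions for both lines, separately for pulses and ramps. Do not filter out valid late withdrawals as tracking errors, because they are the responses that distinguish the lines.

6. Calculate each mouse's median latency and coefficient of variation for each waveform. The coefficient is the standard deviation of that mouse's latencies divided by their mean.

7. Compare lines with the mouse as the unit. The platform collects many trials easily, but they are not independent replicates.

Save the combined program as the default for line comparisons, and replace the single exported mean in the report with typical latency and within-mouse variability under both waveforms.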